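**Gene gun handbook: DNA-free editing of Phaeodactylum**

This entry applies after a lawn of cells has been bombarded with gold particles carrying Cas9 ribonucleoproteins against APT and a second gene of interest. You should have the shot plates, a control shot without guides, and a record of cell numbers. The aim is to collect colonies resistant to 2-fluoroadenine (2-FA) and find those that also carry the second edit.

Select on agar containing 5 µg/ml adenine as well as 10 µM 2-FA, because the drug alone recovers substantially fewer knockouts.

1. Leave bombarded cells unselected for two days so that leftover APT protein can decline.
2. Add 5 mg adenine free base and 1.53 mg 2-FA per litre of half-salinity L1 agar. Keep the adenine even though it injures wild-type cells and the mutants have lost the enzyme that recycles it. It helps by an unknown route, and the drug still selects.
3. Wash off and replate all the cells at several densities to obtain separate colonies.
4. Plate the control shot likewise to reveal background growth. Use plain agar for viability checks, which adenine would distort.
5. On your first run, divide the sample and control between 2-FA plates with and without adenine, and compare verified mutants per cell plated. Direct evidence for the gain is sparse and comes from electroporation.
6. After at least two weeks, restreak and genotype both alleles of both genes, since resistance reports only on APT.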